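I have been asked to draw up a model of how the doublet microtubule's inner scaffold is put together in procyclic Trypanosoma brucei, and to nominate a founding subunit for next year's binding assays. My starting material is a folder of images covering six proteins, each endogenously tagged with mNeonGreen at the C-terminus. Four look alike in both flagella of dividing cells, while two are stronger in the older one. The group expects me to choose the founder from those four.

My choice depends on those four really arriving early, and all I know is that their fusions can. C-terminal tagging can flatten the old-versus-new difference of a latecomer without moving it off the axoneme. Perhaps losing the native 3′ untranslated region (UTR) changes its expression, or perhaps the tag loosens an interaction that holds it back. We could spend a year treating a finishing piece as the foundation. Scoring extra cells or checking motility would not warn me.

First, I will list the UTRs that our constructs replace and request N-terminal lines with the 3′ UTR untouched, starting with the four candidates. This is where the effort belongs. I will stay with mNeonGreen, because a tag that lights up slowly could create false lateness.

Next, I will find cells with two kinetoplasts, one nucleus and two flagella, taking the posterior flagellum as new. For each flagellum I need (total signal − background) / length, and for each cell I need the new value over the old. Barely visible labelling will count as uninformative. Every construct gets its own graph of ratio against new flagellum length.

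Then I can sort them. A protein close to one with both tags stays on my shortlist, although early arrival alone does not prove that it recruits the others. One that prefers the old flagellum only when N-terminally tagged becomes a suspected latecomer. I will also follow up anything enriched in the new flagellum.

Conflicts need wild-type cells, examined by antibody or by electron microscopy where the structure is identifiable, because N-terminal tagging usually swaps the 5′ UTR and may disturb the protein too. Restoring the native 3′ UTR behind a C-terminal tag would help explain a conflict, whereas a related species could only lend support.

The precedent is slim and its mechanism untested, so all four may hold up. For now, their positions in my diagram get question marks.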